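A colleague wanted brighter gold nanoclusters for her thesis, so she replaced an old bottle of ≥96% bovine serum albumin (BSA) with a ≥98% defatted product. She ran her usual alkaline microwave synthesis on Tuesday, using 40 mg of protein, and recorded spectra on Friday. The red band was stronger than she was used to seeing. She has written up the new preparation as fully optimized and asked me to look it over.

The quantum yield of these clusters reflects two separate properties of the albumin: it rises with protein purity and, more modestly, with bound fatty acid. Her purchase improved the more important property while sacrificing the other, so the net gain hides a small loss.

She should keep the high purity and put fatty acid back. Adding 62 µL of 15 mg/mL palmitic acid in ethanol to her batch supplies six molecules per albumin and should lift the yield by roughly a quarter. It can go in before synthesis or straight afterward. If she prefers no extra step, ≥98% BSA that has not been defatted is the better purchase.

The benefit may vary between suppliers, so I would ask for one check before approving the write-up. She should dose portions of a new batch with 0, 1, 2 and 6 equivalents, equalize their ethanol and read them at the same age. For dilute samples excited at 280 nm, integrated red emission divided by absorbance at 280 nm will rank them. Higher doses have no established advantage.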